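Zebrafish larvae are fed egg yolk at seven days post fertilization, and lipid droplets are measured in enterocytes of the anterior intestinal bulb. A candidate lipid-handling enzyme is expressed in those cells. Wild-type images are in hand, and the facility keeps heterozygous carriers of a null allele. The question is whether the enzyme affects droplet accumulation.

Write the mean droplet area per cell as D = B + g(E), where E is active enzyme in that cell and B is the enzyme-independent contribution. A treatment leaving a fraction r of the enzyme changes the measurement by g(rE) − g(E). It is informative only if r falls below one in the cells being scored.

When those cells are the pinocytic enterocytes of the mid-intestine, insisting on mutants or carriers overlooks an easier route. Plain morpholino in the water at 20 µM, from day six through a day-seven meal, partly lowers r there.

These droplets lie in the anterior bulb, outside that uptake segment. A bath cannot be assumed to move r from one, so the conventional genetic comparison is appropriate, with r near zero in homozygotes.

Intercross the carriers, feed all siblings together on day seven, and image the bulb at a fixed interval afterwards. Include fluorescent microspheres in the food to check intake. Measure droplets blind, genotype each larva, and estimate mean D(null) − mean D(wild type), treating larvae as the replicates.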